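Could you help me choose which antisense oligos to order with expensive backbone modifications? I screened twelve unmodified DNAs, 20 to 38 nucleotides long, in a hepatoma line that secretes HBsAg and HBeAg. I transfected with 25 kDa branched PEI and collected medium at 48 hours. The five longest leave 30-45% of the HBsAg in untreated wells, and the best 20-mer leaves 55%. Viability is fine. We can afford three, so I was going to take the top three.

Hold the order, because your ranking may reflect length. Branched PEI complexed with 30-40 nucleotide DNA can roughly halve secreted HBsAg without any targeting, while viability and HBeAg stay normal. At 20 nucleotides, this background depends on dose.

1. Rerun each candidate beside a non-targeting complex of the same length, strandedness, backbone, dose and PEI-to-DNA mass ratio. This matters most. PEI alone, naked oligo and PEI with plasmid all miss the effect.

2. Rank by 1 − T/C, where T is the candidate's signal and C is its own control's. If a long oligo leaves 40% and its control leaves 45%, specific knockdown is only 11%. Your 20-mer would beat that with any control above about 62%. The formula assumes the effects multiply, so keep both percentages in your table.

3. Retest the leaders with another carrier, confirming uptake with a fluorescent oligo.

4. Buy those that work there too and lower their target RNA relative to the control.

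Evidence for the background's size is limited, and modified backbones are untested, so order matching modified controls as well.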